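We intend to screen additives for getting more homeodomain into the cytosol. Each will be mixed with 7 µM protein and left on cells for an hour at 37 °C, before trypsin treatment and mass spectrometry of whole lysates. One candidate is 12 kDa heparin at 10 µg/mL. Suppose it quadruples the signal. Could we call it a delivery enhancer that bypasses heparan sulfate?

That additive can bind several cargo molecules, and it is the minority ingredient. Mixtures of this sort can form particles, changing where cargo ends up as well as how much enters. Engulfed material may simply stay in vesicles.

You would have about eight proteins per chain, with space for three. Your lysate pools endosomes with cytosol, and trypsin clears only the surface. You could therefore select a winner that delivers nothing extra where you need it.

Neither claim would follow. Long heparin can raise uptake severalfold when protein exceeds its sites, probably through endocytosis of micrometre-sized aggregates, even for a protein that normally uses heparan sulfate. It isn't dependable, as low doses can also inhibit cationic peptide uptake.

Follow any hit with 0, 3, 10, 25, 50 and 100 µg/mL, expecting inhibition at the top. Look for particles by dynamic light scattering, check whether a 20-residue fragment loses the effect, and see whether heparin inhibits when both arms are held at 4 °C. If all three agree, report aggregate endocytosis. Test heparan sulfate dependence with heparinases or deficient cells, and claim delivery only from an assay specific to the cytosol.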